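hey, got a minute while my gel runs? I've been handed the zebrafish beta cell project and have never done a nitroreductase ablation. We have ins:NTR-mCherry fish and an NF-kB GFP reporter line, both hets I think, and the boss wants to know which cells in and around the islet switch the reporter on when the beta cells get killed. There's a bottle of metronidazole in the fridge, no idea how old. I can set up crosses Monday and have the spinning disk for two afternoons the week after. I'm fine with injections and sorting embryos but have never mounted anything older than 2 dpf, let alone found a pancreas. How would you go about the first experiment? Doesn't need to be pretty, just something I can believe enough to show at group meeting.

I'd treat from 3 to 4 dpf, fix, and image later, so your microscope slots don't dictate the biology. Buy fresh metronidazole, since it's cheap and a dud bottle would cost you a fortnight.

Set up six to eight pairs on Monday and collect on Tuesday. Only a quarter will carry both transgenes, so keep 300 or more, adding 0.003% PTU at 24 hours to block pigment. On Friday, sort for a red islet and GFP. Make 10 mM metronidazole that morning in E3 with PTU and 0.2% DMSO, shake until fully dissolved, and keep the dishes in the dark. Give double-positive siblings vehicle alone, and treat some GFP-only fish too, to catch effects of the drug itself.

Fix 10 to 15 per group at about 8 and 24 hours (Saturday, sorry), in 4% PFA overnight at 4°C. Wash in PBS with 0.3% Triton, add DAPI, and store them cold and dark in PBS. Both fluorophores should survive if you avoid methanol. An insulin antibody in far red will locate the islet in the GFP-only fish.

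The islet sits just right of the midline, around somites three to four. Mount right side against the glass in 1% low-melt agarose, peeling off the yolk if it's in the way. Practise on vehicle fish, where the red dot guides you. Take 40x stacks at 1 to 2 µm steps, using the first afternoon to settle mounting and exposures, then keep the settings fixed.

By 24 hours the beta cells should be mostly gone or fragmented. If they aren't, repeat with 48 hours of treatment. Count GFP-positive cells within a fixed distance of the islet, say 30 µm, with filenames blinded, and plot one point per fish. The nearby gut normally expresses the reporter, so check single slices. That plot and matched images will do for group meeting, and a macrophage marker would be my next step towards naming the cells.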